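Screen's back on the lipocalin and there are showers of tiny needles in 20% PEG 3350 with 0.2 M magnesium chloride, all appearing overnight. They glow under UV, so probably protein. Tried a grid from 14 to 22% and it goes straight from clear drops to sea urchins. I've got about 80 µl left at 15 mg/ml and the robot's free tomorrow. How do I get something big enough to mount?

I'd use those needles for microseeding. You have too much nucleation, and seeds let you grow a few crystals in drops that would otherwise stay clear.

Crush a drop or two of needles, transfer them into 50 µl of cold reservoir solution and vortex with a seed bead. Make tenfold dilutions in reservoir down to 1 in 100,000, keep them on ice and freeze the leftovers. Don't spin them down or dilute in water, which can dissolve the seeds.

Tomorrow, set up one plate with four PEG levels, from just below your clear/urchin boundary to about 6 percentage points lower. Cross these with protein at 7.5 and 15 mg/ml and four seed dilutions from 1 in 100 down. Spin the protein first, use 200 nl protein, 150 nl reservoir and 50 nl seeds, and include unseeded controls. Dispense the most dilute seeds first to limit carryover.

Also put undiluted seeds into two sparse-matrix screens at the same drop ratio. This is your best chance of a chunkier habit or a new crystal form. All three plates should take about 50 µl of stock, but check the robot's dead volume, and save the rest for scaling up.

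Give them a week. If you get showers only in seeded drops, dilute the seeds further. If the controls shower too, lower the protein or PEG, and if everything stays clear, use more seeds or slightly more PEG. Repeat the best condition in 1 + 1 µl drops, reseeding from the best crystals.

If they stay thin, vary the pH and magnesium concentration, try 4 °C, or add 3 to 5% glycerol. A known ligand is especially worth trying, since it can order the loops around a lipocalin's pocket. Needles just 5 to 10 µm thick can be enough on a microfocus beamline with helical collection, so mount a few on meshes in reservoir plus 20% glycerol.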